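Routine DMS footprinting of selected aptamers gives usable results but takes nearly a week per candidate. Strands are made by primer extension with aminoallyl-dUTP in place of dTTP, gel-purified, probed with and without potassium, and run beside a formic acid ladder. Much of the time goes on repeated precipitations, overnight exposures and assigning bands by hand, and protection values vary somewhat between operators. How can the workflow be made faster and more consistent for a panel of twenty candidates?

I'd switch to a 5′-FAM primer, process the panel in a plate and read it by capillary electrophoresis. That removes exposures and most manual assignment, and should bring the whole panel to about a week once validated.

Make the strands in parallel using a biotinylated template, capture on streptavidin beads and elute the labelled strand with 20 to 50 mM NaOH, then neutralise. Keep gel purification for preparations showing truncations, which would masquerade as cleavage.

Fold 5 to 10 pmol per well in lithium cacodylate with 100 mM KCl or LiCl. Start with 0.5% DMS for two to five minutes at 20 °C in the hood, aiming for at least 70% uncleaved strand. Use fresh DMS dilutions and a multichannel pipette for both addition and the mercaptoethanol quench, since timing is a likely source of operator variation. Cleave in 1 M piperidine at 90 °C for 30 minutes, tightly sealed, then dry under vacuum. Replace precipitations with an oligo cleanup plate, first checking that it retains your shortest fragments.

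Assignment needs care because aminoallyl groups alter mobility, so size standards align runs but won't give true lengths. Expect aminoallyl-dU (X) to cleave in both reactions, and list the expected peaks as A+G+X for formic acid and G+X for DMS, or each X will shift the later assignments. Anchor the numbering on a DMS ladder from each denatured, modified candidate, and include a piperidine-only control.

Fit peaks with one shared script, subtract background, normalise to Gs in an unstructured primer region and report potassium to lithium ratios from three replicates. Score only Gs, since an X peak counted with a tract can make it look less protected. Put a previously footprinted aptamer on every plate to reveal drift.

Pilot two known candidates before committing all twenty, checking how strong their X peaks are. If capillary access is slow, or the important Gs lie very near the label, scan FAM sequencing gels directly and quantify with SAFA. If you only need to rank candidates, screen by CD or thioflavin T fluorescence first and footprint the best five.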